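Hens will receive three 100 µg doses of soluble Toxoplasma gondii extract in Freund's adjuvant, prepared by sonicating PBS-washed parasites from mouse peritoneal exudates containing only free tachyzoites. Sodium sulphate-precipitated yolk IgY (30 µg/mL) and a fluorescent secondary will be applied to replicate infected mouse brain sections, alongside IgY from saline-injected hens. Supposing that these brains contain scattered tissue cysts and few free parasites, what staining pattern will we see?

The first consideration is that the hens are immunised with tachyzoites, whereas the brains mainly contain bradyzoites within cysts. Stage conversion removes major antigens such as SAG1 and introduces bradyzoite-specific ones. However, a soluble sonicate contains hundreds of proteins, including many shared housekeeping and secretory proteins, and several dense granule proteins also occur in the cyst matrix and wall. Staining would fail only if the response were almost entirely tachyzoite-specific, which is unlikely after three adjuvanted doses of such a mixture.

The amount of useful antibody is the next question. If roughly 1 to 10% of the IgY is parasite-specific, 30 µg/mL supplies 0.3 to 3 µg/mL, or about 2 to 17 nM. Even if only a quarter recognises shared antigens, that is a workable concentration for hyperimmune antibody, and a few scattered cysts will not deplete it. Access should also be adequate, because cysts are roughly 10 to 70 µm across and ordinary sections of 5 to 10 µm cut most of them open.

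Mouse protein carried over from the exudate could elicit anti-mouse antibodies, which the saline control would not reveal. However, the exudates contain only free tachyzoites, and washing should reduce soluble host protein by orders of magnitude. Residual albumin or parasite-bound immunoglobulin might produce some vascular or diffuse background, but it is unlikely to rival the concentrated antigen in a cyst holding hundreds of parasites. An uninfected brain section would reveal any such contribution.

The expected pattern is scattered, round or oval fluorescent cysts against comparatively dark brain tissue, with labelling of the enclosed parasites and probably the matrix and wall. The few free parasites should appear as occasional small bright crescents or dots. IgY from saline-injected hens should give only faint background. The staining will identify Toxoplasma without being specific for either stage.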